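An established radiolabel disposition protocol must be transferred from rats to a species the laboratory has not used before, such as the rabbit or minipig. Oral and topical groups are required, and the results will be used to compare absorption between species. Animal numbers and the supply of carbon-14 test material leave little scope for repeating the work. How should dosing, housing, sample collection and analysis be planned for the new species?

I would pilot one animal per route and commit the rest only after recovering at least 90%, with any shortfall small relative to the absorbed dose. First, spike cages, dressings and blank excreta to check recovery without using animals.

- For dosing, match the rat vehicle, oral mg/kg, topical dose per cm², occlusion and exposure time. Typical starting points are 2 to 5 mL/kg orally, up to 10 µL/cm² topically and 10 to 20 µCi/kg. Weigh syringes, assay the formulation and clip skin a day ahead.
- Acclimatize animals to metabolism cages and protective covers over several days. Rabbits eat their cecotrophs, so use collars if recycling would distort the comparison. Minipigs need jackets because they rub.
- Collect chilled excreta at 8 and 24 hours, then daily for seven days or until daily output falls below 1%. Rinse cages daily. Keep dressings, skin washes, application sites and carcasses.
- Trap expired air from sealed, flow-through cages in isopropanol, then 1 N sodium hydroxide. A new species may exhale label that rats do not, and missing it understates absorption. Drop the traps only if full-length pilots by both routes, including the lowest dose, show negligible exhalation.
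- Combust homogenized feces in triplicate and check quench in each matrix. Mix rabbit urine thoroughly, since its sediment can hold label.

Aim for four animals per route, and calculate absorption identically across species, including exhaled label. Substantial fecal label calls for an intravenous reference to distinguish biliary excretion from nonabsorption.

Choose minipigs for relevance to human skin, or rabbits if label supply is the tighter constraint.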